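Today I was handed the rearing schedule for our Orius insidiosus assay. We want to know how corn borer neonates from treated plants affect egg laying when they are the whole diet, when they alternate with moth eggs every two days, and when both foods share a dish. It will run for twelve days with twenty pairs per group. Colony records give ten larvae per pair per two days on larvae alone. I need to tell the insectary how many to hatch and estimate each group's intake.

My first thought is to halve intake for the alternating group, but that assumes the bugs are as hungry after two days of eggs as after a steady diet of larvae. Well-fed Orius seem to coast through short gaps on reserves, mostly ignoring poor prey even when there is nothing else. Halving could put me two- to threefold too high.

First, I will compare fecundity on each food alone. If eggs support several times as much laying, I should expect strong suppression.

Second, I will calculate consumption per larval period as r × B. B is ten, and the multiplier r starts at 0.3 for alternation and 0.1 for both foods together. That predicts three larvae and one larva. I must still rear for what I offer. A surplus of fifteen per dish, over six, three and six larval periods with twenty pairs each, requires 4,500 larvae, plus those for controls and a pilot.

Third, overall intake relative to larvae alone is r × f, where f is the fraction of time larvae are present. Alternation gives 0.3 × 0.5, or just 15%, and the shared dish gives 10%. These are also rough relative doses, provided larvae are eaten equally completely.

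Fourth, I need groups on each food alone, on no prey, and on eggs alternating with no prey. If that last group matches eggs alternating with larvae, the larvae contribute little nutrition. Half of each alternating group will start on eggs.

Fifth, since these multipliers have little evidence behind them, I will pilot several cycles. I will offer equal numbers, count survivors at each change, log predator deaths, and correct for escapes and background mortality using dishes without bugs.

If mixed diets look less harmful, I will check consumption before suggesting tolerance. Larvae alone remain my worst case, though even a small dose may depress laying.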